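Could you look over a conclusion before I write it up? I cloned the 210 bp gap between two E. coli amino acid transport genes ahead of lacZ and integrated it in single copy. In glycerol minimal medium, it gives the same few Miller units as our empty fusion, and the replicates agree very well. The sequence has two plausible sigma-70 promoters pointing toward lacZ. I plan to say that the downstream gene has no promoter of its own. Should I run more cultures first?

Readings this low are a mixture of any transcription starting in your fragment and background from the surrounding construct. Adding 210 bp can change that background, perhaps by reducing read-through, destroying a junction promoter, or altering how the message survives or is translated. If it falls by a few units and your promoter adds a few, the strains match. Extra cultures would only measure that match more precisely.

What you need most is your own fragment with both candidates disabled. I would proceed as follows.

1. Map start sites by primer extension if you can, and inspect both strands for −10 elements.
2. Change the conserved −11 adenine to thymine in each candidate, or the −7 thymine to adenine if that better avoids a regulator site. Keep the length and cloning junctions identical. If a divergent promoter shares the region, you may disable it too.
3. Build both single mutants and the double. The double is your baseline, because losing one promoter can relieve interference with the other.
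4. Grow and assay these three, the intact fusion and the empty fusion side by side, using the same host and glycerol medium.
5. Subtract the double mutant's mean from the intact mean. With independent cultures, square their standard errors, add them and take the square root to get the error of that difference.
6. Transcribe the intact and mutant DNA in vitro, looking for products of the predicted lengths that the mutations abolish. Very weak promoters may give little product.

If mutation reproducibly lowers expression, the fragment is active, even though it never exceeds the empty fusion. If it does not, say that you detected no activity from those elements in glycerol, since the real promoter could lie elsewhere. Too little is known about these background shifts for me to predict your outcome.

For now, write that the fusion is indistinguishable from the empty control and that weak activity is unresolved.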